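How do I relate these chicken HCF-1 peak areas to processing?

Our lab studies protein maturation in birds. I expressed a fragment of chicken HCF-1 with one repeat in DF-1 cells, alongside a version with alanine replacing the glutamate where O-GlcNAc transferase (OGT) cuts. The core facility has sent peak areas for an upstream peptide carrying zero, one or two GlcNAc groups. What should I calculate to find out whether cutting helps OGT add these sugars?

**Best answer:** Those peaks arise as OGT binds the upstream region and adds sugars, so they depend on how much enzyme is available there. OGT also docks on the repeat, where the glutamate normally loosens its grip. Your alanine can therefore create a tight, uncuttable site that probably ties up the enzyme. Less sugar in that mutant would not show that cutting helps.

You need two more constructs. In the main one, retain the glutamate and replace the docking threonines with alanines (positions 17, 19, 21 and 22 in a human repeat). In the other, remove the repeat. Verify that neither is cut and that the chicken upstream region binds OGT by itself.

Then divide each peak area by the sum of all three, treating wild-type precursor and product separately. If only your original mutant drops, blame the substitution. If both new constructs shift, either cleavage or recruitment could be responsible.

Trapping is inferred from limited work on fragments, so test it by comparing binding with UDP-GlcNAc present. UDP would conceal the difference.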